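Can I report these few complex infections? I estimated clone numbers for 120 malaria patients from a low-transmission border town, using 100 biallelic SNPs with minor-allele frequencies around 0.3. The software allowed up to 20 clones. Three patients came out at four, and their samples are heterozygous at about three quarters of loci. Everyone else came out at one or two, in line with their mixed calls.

Most people would simply report the estimates, and here that is right. A generous cap in THE REAL McCOIL causes trouble when samples with few or no heterozygous calls receive high values, often alongside many missing or minor-allele calls. Your highest estimates belong to heavily heterozygous samples. Four unrelated clones at that allele frequency predict a heterozygous fraction of 1 − 0.3^4 − 0.7^4, or about 0.75, which matches your data. Keep the run, and report all three patients with their credible intervals and your settings.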